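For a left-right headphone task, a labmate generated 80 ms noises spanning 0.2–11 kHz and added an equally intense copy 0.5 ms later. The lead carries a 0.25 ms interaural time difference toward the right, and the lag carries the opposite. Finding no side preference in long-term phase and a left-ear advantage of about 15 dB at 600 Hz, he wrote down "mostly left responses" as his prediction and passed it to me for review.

These spectra arise because a noise and its copy interfere differently at each ear. For delay D and time difference T, plot 2|cos(πf(D+T))| for the right ear and 2|cos(πf(D−T))| for the left across all frequencies. His left advantage reverses near 1,330 Hz and keeps alternating, apparently leaving little pull. Meanwhile, the overlap favors the lead, plausibly because listeners emphasize timing during rising within-band envelopes, which long-term phase conceals. He should predict mostly right responses. Left would be correct at a 0.25 ms delay, where the level differences all agree.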